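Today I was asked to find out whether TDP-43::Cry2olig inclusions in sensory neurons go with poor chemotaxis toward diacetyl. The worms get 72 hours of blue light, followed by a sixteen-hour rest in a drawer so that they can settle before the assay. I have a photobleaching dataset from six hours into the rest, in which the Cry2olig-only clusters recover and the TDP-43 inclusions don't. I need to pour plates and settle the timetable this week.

The long rest is what I need to change. Our evidence stops at hour six, and bleaching says little about the following ten. With a six-hour half-life, only about 0.2% of the material would leave each minute, which I would never notice. Such inclusions can dissolve in about half a day, so I might be testing worms whose fluorescence is mostly back in the nucleus.

That timescale is loosely established and labs disagree, so I'll test it here. I'll sample at 0, 1, 6, 12, 16 and 24 hours, using new worms each time because blue excitation could restart clustering. From counts along 20 micrometers of neurite, I'll compute R(t) = [N(t) − D(t)] / [N(0) − D(0)]. N is the illuminated mean and D is the mean for dark-reared worms of equal age.

Chemotaxis must finish while R is still about one. Provisionally, I'll begin at lights-off, allow six hours at most and image siblings alongside. I'll also test dark-reared fusion worms and illuminated Cry2olig-only worms. Any group rested overnight gets labeled as recovery.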